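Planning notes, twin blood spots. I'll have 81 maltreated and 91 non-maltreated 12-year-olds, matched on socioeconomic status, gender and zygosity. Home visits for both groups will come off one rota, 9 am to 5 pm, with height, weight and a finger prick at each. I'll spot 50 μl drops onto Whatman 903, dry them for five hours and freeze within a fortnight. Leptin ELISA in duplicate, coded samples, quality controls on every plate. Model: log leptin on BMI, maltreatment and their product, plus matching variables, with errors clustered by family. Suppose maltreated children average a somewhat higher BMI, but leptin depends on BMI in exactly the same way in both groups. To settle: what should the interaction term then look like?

The product term measures how much the slope of log leptin on BMI differs between the groups. A higher average BMI moves maltreated children further along the shared line, raising their average leptin without changing that slope.

Could visit time tilt the line? Leptin has a daily rhythm, but it peaks at night and varies fairly modestly between 9 am and 5 pm, compared with the several-fold differences between lean and heavy children. To create an interaction, sampling time would have to track BMI differently in the two groups. One shared rota gives no reason to expect that, so timing should just add a little scatter to both.

With BMI centred, the maltreatment coefficient compares the groups at average BMI, and it too should be near zero if they share the whole line.

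The interaction should therefore be close to zero, with essentially parallel fitted lines and a 95% confidence interval that includes zero about 19 times in 20.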